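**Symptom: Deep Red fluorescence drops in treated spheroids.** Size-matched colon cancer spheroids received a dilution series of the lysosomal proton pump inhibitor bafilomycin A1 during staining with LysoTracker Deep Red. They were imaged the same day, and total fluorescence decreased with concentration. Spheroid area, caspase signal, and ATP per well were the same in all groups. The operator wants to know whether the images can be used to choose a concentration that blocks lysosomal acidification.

The usual approach is to read LysoTracker intensity as a report on acidic compartments. Its weakness is that a whole-spheroid total also depends on how much living tissue is present. After days of growth inhibition or killing, that dependence dominates, and total Deep Red falls along with ATP.

Here, area and ATP are unchanged, so loss of viable tissue does not explain the dimming. Go ahead with the usual interpretation. The dye needs an acidic compartment to accumulate, and inhibiting the pump removes that condition.

**Action:** Subtract background, normalize fluorescence to vehicle, and fit a descending curve against log concentration. Choose the lowest concentration that reaches the bottom plateau. Keep staining time and exposure settings identical across wells, and report the midpoint as the concentration that half-maximally suppresses dye accumulation.

**Confirmation:** Use a calibrated ratiometric probe if you need an actual lysosomal pH. If later experiments extend treatment over several days, repeat the size and ATP measurements before interpreting the signal this way.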